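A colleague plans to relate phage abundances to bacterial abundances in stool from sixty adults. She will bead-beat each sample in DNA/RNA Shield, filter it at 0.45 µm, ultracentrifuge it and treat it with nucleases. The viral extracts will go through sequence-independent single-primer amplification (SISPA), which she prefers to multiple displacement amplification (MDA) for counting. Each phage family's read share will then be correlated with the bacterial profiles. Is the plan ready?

Before correlating anything, measure the ratio of a resident Microviridae phage to a dsDNA phage by short-amplicon qPCR, at several sites per genome, before and after amplifying a few extracts. Choosing SISPA is no safeguard, because enriched stool can yield about nine-tenths Microviridae reads with it, just as with MDA. Even matching profiles from both wouldn't prove that share real. Direct comparisons cover very few donors and labs get differing results, so her own samples must settle it. If amplification raises the ratio, she should run the correlations on unamplified measurements.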